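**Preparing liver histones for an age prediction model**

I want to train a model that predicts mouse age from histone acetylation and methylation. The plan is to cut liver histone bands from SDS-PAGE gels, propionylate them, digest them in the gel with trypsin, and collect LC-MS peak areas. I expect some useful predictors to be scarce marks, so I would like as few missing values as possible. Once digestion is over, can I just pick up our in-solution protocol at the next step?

**Best answer**

Change the phenyl isocyanate (PIC) step to fresh 5% reagent for 90 minutes. The customary in-solution treatment, 3 µl of 1% for an hour, fails to label an appreciable portion of propionylated histone peptides recovered from gels. The reason isn't known, but the result is that signal is shared between labeled and unlabeled species. The peaks you integrate shrink, and scarce marks may turn into gaps in your training table.

Here is the procedure after digestion.

1. Extract the gel pieces with 50% acetonitrile, followed by 100%. Omit formic acid, since the amines must be unprotonated to react.
2. Concentrate the pooled extract to less than 3 µl and make it up to 9 µl with water.
3. Add 1 µl of 1 M triethylammonium bicarbonate to bring the pH to 8.5.
4. Move to a fume hood, as PIC is toxic to inhale. Just before use, mix 5 µl of PIC with 95 µl of acetonitrile.
5. **Add 3 µl of this 5% solution to your 10 µl sample and hold it at 37 °C for 90 minutes.**
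6. Acidify with 8 µl of 1% trifluoroacetic acid, then desalt.
7. Run a 50-minute gradient from 10% to 45% B, where B is 80% acetonitrile with 0.1% formic acid. This resolves the labeled forms of H3 73–83 better than 0–35% does.
8. Set N-terminal PIC (+119.0371 Da) as a variable modification. The stronger treatment labels more of the material but doesn't guarantee completion, and a fixed setting would conceal the remainder.

Also allow enough tissue, because input limits coverage too, particularly for the peptide containing H3K27 and H3K36. If plenty of unlabeled signal persists, look at the pH and the freshness of your reagent.

Keep the 1% recipe for your solution digests, and put every liver band for this model through the 5%, 90-minute reaction.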